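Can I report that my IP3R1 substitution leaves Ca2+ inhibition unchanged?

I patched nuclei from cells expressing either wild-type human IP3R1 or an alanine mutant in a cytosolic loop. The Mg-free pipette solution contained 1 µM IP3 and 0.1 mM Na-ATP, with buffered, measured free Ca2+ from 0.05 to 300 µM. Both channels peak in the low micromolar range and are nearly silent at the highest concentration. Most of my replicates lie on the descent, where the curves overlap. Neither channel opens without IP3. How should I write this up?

Best answer: A hasty verdict of "no effect" can miss a real defect when the recordings were made in saturating free ATP. In 5 mM ATP without Mg2+, a mutant with weakened inhibition can close just like wild type. Your pipette held 0.1 mM, however, close to the type 1 receptor's EC50 of about 150 µM. That concern does not apply, and you covered the whole descent, so take the overlap at face value.

Fit the rising and falling limbs separately for each genotype with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). Here Po is open probability, A1 and A2 are the asymptotes, K is the half-maximal concentration and p is the slope. Treat each independent patch as one replicate.

Then report the ratio of mutant to wild-type inhibitory K with its confidence interval, so readers can see how large a shift you could have missed. If the interval is narrow and includes one, say that the substitution had no detectable effect on Ca2+ inhibition under your stated conditions.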